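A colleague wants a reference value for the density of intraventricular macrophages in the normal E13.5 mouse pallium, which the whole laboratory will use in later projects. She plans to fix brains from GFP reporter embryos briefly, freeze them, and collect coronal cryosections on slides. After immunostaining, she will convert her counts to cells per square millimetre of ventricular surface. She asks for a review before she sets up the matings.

Replace the cryosections with thick slices stained inside gel. She should fix the embryos whole (4% paraformaldehyde, 4°C, overnight), set each hemisphere in 1% agarose, and cut it at 500 µm on a vibratome. Each slice then gets a second embedding in 1% agarose before antibodies and confocal microscopy. Together, these steps give a density close to that of the living embryo. Her present plan would give a markedly low value, with some cells misplaced into the lumen or onto the glass. The laboratory's baseline should come from the embedded slices.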